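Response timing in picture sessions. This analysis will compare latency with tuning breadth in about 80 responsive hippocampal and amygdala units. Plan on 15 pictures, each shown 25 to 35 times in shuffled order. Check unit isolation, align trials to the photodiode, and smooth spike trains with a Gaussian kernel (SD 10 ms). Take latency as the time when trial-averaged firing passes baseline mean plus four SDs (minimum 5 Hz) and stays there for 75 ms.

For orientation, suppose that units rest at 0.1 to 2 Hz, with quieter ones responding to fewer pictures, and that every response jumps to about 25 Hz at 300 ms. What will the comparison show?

Because baseline rate tracks tuning breadth and also sets your threshold, it could create a latency relationship, so it is worth estimating how much. With 30 trials and a 10 ms kernel, roughly Poisson firing gives the averaged baseline trace an SD of about 0.3 Hz at 0.1 Hz and 1.4 Hz at 2 Hz. Thresholds therefore run from your 5 Hz floor to about 7.5 Hz.

Those levels lie about 20% and 24% of the way up the step to 25 Hz. After smoothing, the crossings fall near 291 and 293 ms. The bias is thus only 1 to 2 ms, with quiet units slightly earlier, and is smaller than the several milliseconds of scatter from spike timing.

Noise could also break the 75 ms requirement and delay an onset. However, the response trace has an SD near 5 Hz, leaving even the highest threshold about 3.5 SDs below it, so this should be rare.

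You should see an essentially flat relationship between latency and tuning breadth, with onsets clustered around 290 to 300 ms. These baseline differences would not generate a spread of tens of milliseconds between narrowly and broadly tuned units.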